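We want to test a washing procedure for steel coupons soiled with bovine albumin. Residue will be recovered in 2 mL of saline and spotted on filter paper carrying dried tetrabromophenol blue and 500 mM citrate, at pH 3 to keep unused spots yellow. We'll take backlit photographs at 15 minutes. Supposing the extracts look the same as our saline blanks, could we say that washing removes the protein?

Your conclusion would rest on an absent signal, from a test whose conditions were picked for the appearance of its blank. A clean background says little about how strongly a test responds. Conditions that suppress the background can suppress the signal too, and reasoning from solution behaviour may not locate the best compromise on a dry support.

Here the yellow blank comes with a pH that can cut the slope two- to threefold, and the concentrated citrate may lower it further. Modest residues could disappear into the scatter, making the wash look better than it is. You could claim only that the extracts were below a detection limit, and probably a needlessly high one.

On filter paper, start tetrabromophenol blue at pH 4, despite the pKa argument. The advantage is known from experience, and its cause is still open. Dry 5–10 mM dye and 100–250 mM citrate in separate applications. Saline extracts don't need 500 mM, and going as low as 10 mM can roughly double the slope relative to that strength, though linearity then ends near 750 mg/L.

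Run triplicate standards at pH 3, 4 and 5 together, using the red channel. Then vary the citrate, rechecking pH after a large change. For each condition, calculate the detection limit as 3.3 times the intercept's standard deviation over the slope magnitude. Choose one whose limit lies below your acceptable residue, and confirm it with spiked coupon extracts.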